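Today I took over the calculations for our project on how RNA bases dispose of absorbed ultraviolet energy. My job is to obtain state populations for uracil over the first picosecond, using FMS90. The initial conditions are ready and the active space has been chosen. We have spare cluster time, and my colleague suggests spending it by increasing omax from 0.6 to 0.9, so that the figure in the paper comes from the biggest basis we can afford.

First, I need to keep omax within 0.4 to 0.6, so production will run at 0.5. The suggestion would make sense if omax only screened out duplicates. It does do that, since a child propagated back to the start of spawning mode must satisfy |S(child, existing)| < omax. But that child must already have passed |S(parent, child)| > omax at the spawning point. At 0.9, I would be admitting only near copies of the parent, and uracil might stay excited simply for lack of functions on the lower state. Going down to 0.1 would risk the same outcome through the duplicate screen. Neither extreme belongs in my uncertainty estimate, and clean norm and energy traces would give me no warning.

Some of the spare time can go to repeats at 0.4 and 0.6, with exactly the same geometries and momenta. The range is a rule of thumb with a narrow evidence base, so I want to see it hold for uracil. Should the populations disagree, I will count the children that were accepted and sort the failures by test. With access to the source, I could also give each test its own threshold and move them one at a time.

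The best use of the remaining time is csthresh, which can have a much larger effect and really does converge downward. Before production, I will run a few pilots with it set low, plot the nonadiabatic coupling magnitudes, and pick a value that catches every peak as it starts to rise.

I will set poptospawn to 0.01, because anything beyond about 0.1 can leave lightly populated functions stuck upstairs in an excited state. The Gaussian widths keep their standard optimized values, and the time step, regularization and overlap screening stay at their defaults.

Agreement among these runs will show only stability. To judge accuracy, I would need exact quantum dynamics, probably on a reduced model.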